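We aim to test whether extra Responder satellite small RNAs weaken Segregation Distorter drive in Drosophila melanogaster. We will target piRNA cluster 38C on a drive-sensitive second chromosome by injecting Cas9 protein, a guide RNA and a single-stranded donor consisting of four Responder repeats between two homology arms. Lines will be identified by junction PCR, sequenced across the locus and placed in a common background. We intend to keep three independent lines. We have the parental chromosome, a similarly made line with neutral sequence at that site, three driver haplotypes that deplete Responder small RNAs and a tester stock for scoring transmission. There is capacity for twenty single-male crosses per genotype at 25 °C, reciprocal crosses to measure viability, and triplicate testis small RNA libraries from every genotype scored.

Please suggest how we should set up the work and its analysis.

The weakest link seems to me the assumption that a correct insertion will supply extra Responder small RNAs when a driver is present. A sensitive chromosome already carries hundreds of repeats or more, so four additional copies may contribute little unless 38C processes them efficiently in the testis. The drivers also deplete these RNAs, and if they act on the RNAs or their processing, they could deplete the insert's products too. I cannot predict the yield, but unchanged drive without an increase in RNA would say nothing about the hypothesis.

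Other concerns are largely covered. Tandem repeats can collapse during repair, but sequencing across the locus will reveal that. The neutral insertion controls for disrupting 38C, three independent lines guard against incidental mutations, and reciprocal crosses separate viability from drive because distortion occurs only in males. Four repeats are also unlikely to make an appreciable new target beside the native array.

I would build the lines as proposed but sequence the planned testis libraries before starting the transmission crosses. Compare insertion and neutral males of the same age under each driver, normalizing Responder reads to microRNAs so that a general shift in piRNAs cannot distort the comparison. Wherever there is a reproducible increase, run the twenty single-male crosses per genotype with parental, neutral and reciprocal controls. Analyze viability-corrected transmission with an overdispersed binomial model, treating the male as the replicate, accounting for line and reporting insertion versus neutral for each driver. If no driver background shows an increase, hold the crosses and redesign the insert, since these lines would not yet test whether extra small RNAs protect sperm.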